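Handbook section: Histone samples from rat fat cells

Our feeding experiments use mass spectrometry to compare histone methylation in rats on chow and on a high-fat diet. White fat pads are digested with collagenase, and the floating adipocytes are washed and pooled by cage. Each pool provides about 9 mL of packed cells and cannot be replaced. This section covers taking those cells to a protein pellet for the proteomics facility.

Put whole cells straight into acid. Preparing nuclei first can cost half to two-thirds of the yield, and these cells contain little cytoplasm to remove.

1. Drain the cells and add 0.33 M H₂SO₄, starting with one packed-cell volume. Histones dissolve, while most nonbasic proteins precipitate.
2. Give five Dounce strokes immediately, so that acid reaches the chromatin.
3. Spin for 10 minutes at 250 × g and discard the oil, which floats clear.
4. Resuspend the pellet in its own aqueous layer and move both to a clean tube, because either may hold histones.
5. Rotate slowly for 2 hours at 4°C to finish extracting.
6. Clear insoluble material at 100,000 × g for 60 minutes at 4°C.
7. Precipitate the supernatant with 25% trichloroacetic acid to collect the protein, roughly two-thirds of which should appear as histone on a Coomassie gel.

Support for this procedure is limited to human cells, and the acid volume is unsettled. Check recovery on spare rat adipocytes by blotting H3 and H2B in equal cell equivalents of extract and whole cells.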